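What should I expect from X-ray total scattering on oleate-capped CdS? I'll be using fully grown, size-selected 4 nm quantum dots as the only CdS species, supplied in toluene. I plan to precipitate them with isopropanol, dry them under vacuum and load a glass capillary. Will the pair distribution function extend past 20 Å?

**Best answer:** Purifying before measuring raises the question of whether preparation makes something new, as when aldehyde traces in an amine base add mass to peptides. That requires a susceptible starting species. With CdS, it is the magic-size cluster, which can partly turn into dots during purification when capped with oleate. Reports are mixed, so people drying clusters should start with phenylacetate, control temperature against isomer switching, and check their spectra.

You have no clusters to convert. Your particles are already ordinary dots, so long-range correlations belong to them. Expect peaks beyond 20 Å, fading by about 40 Å, or sooner with disorder. Precipitate, dry and measure as usual.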